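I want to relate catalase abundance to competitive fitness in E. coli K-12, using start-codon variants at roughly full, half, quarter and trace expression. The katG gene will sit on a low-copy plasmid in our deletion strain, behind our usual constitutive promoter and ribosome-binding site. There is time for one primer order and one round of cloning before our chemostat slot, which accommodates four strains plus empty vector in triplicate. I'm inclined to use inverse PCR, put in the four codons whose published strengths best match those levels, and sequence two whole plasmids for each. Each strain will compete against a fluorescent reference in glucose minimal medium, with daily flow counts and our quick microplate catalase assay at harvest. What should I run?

Inverse PCR should deliver the codons I order, and whole-plasmid sequencing will catch surviving template or junction deletions. I'm less sure what the transcripts will yield. Start-codon strength depends on the ribosome-binding site and folding into the katG sequence, and the protein must then acquire haem to be active. GTG and TTG could land close to ATG while the weaker codons fall to almost nothing. With only four constructs, I risk having two effective levels and no time to reclone, whereas extra variants cost little in the same primer order.

The peroxide in my assay also has another destination. Unless our deletion strain lacks katE too, that second catalase will consume it, and slow, glucose-limited growth is likely to induce KatE through RpoS. Empty vector gives me a background to subtract, but quarter and trace expression could vanish in its noise. KatG has a peroxidase activity that KatE essentially lacks, so I can tell them apart.

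In the chemostat, most endogenous peroxide will go to AhpCF, and some of what escapes will be cleared by the reference strain. The fitness curve may therefore be shallow, or mainly reflect expression cost. That would still be a valid answer for this medium. Adding peroxide to the feed wouldn't reliably sharpen it, since cells rich in catalase would protect their neighbours. Empty vector already accounts for backbone burden and the reference's fluorescence cost.

I'll build eight variants in the one cloning round: ATG, GTG, TTG, CTG, ATT, ATC, ATA and ACG, sequencing two plasmids each. I'll measure them beforehand in glucose minimal medium, and the chosen strains again at harvest, using an o-dianisidine peroxidase readout on lysates, with the harvest values corrected for the reference's share. The four that best span the measured range will go into the chemostat with empty vector, and I'll plot fitness against their measured activity, even if the spacing misses half and quarter.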